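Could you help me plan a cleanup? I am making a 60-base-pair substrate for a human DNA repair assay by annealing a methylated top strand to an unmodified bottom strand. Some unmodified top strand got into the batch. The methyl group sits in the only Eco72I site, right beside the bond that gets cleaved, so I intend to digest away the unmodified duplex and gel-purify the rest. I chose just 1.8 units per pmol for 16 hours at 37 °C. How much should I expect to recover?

Expect to lose roughly half of the duplex you want, even before purification. It is hemimethylated, and Eco72I partly cuts such DNA. Neither the methyl group's position nor your modest dose ensures protection, and moving the methyl group to the bottom strand will not solve this. One half is a rough figure resting on little evidence, so check it before committing the batch.

1. Using clean stocks, anneal your sequence in four forms: unmethylated, top-methylated, bottom-methylated and fully methylated.
2. Digest small amounts under your planned conditions. Confirm that the unmethylated form disappears and the fully methylated form survives.
3. Measure the fraction of top-methylated duplex cut, h. Use a 20% polyacrylamide gel with 8 M urea, which reveals nicked strands, and a native gel to assess double-strand breaks. Nicks could distort your repair assay.
4. Estimate recovery as the starting amount of desired duplex multiplied by 1 − h, less purification losses.

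If you change the dose or time, repeat these controls. If the loss remains large, annealing a fresh batch is probably easier.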